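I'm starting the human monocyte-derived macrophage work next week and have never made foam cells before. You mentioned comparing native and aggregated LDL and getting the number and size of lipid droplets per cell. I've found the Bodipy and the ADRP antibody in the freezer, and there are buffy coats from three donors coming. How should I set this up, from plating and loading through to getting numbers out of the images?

I'd compare untreated, native LDL and aggregated LDL wells in triplicate within each donor. Isolate PBMCs over Ficoll, select CD14-positive cells and plate about 50,000 per well in 96-well imaging plates. Grow them for six to seven days in RPMI with 10% FBS and 50 ng/mL M-CSF, feeding on day three. Selection by adherence is cheaper but less pure. Freeze spare monocytes for repeats.

Make aggregates fresh by vortexing LDL at about 1 mg/mL for 60 seconds, until cloudy, and don't filter them afterwards. Keep unvortexed LDL from the same lot as the native control. Load both at 50 µg protein/mL for 24 hours in medium with M-CSF and 5% lipoprotein-deficient serum. Native LDL should add few droplets and aggregated LDL many. If loading is weak, try 100 µg/mL for 48 hours. Include 200 µM BSA-bound oleate as a positive staining control.

Wash well, fix in 4% paraformaldehyde for 15 minutes, then block and permeabilise with 1% BSA and 0.1% saponin. Avoid methanol and Triton, which disrupt droplets. Incubate with the ADRP (PLIN2) antibody overnight at 4°C, starting around 1:200, then use a far-red secondary, keeping saponin throughout. Finish with 1 µg/mL Bodipy 493/503, Hoechst and red phalloidin for cell outlines. Image in PBS within a day or two.

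Bodipy also stains the LDL aggregates, so require an ADRP rim. The rim alone isn't proof of a droplet, though, as ADRP can appear to ring lipid held in endolysosomes. That may not happen in your cells, so check extra wells with LAMP-2 in place of phalloidin. Look in single slices for LAMP-2 rings around ADRP-rimmed deposits, using a threshold that leaves the oleate droplets negative. If they are common, stain for LAMP-2 throughout and count those deposits separately from droplets.

Take confocal stacks at 60x or 63x with 0.5 µm steps, using fixed settings that don't saturate the brightest wells. Choose fields on the nuclear channel and aim for at least 100 cells per condition per donor.

In CellProfiler, segment nuclei, cells and then droplets on maximum projections, keeping ADRP-associated objects and checking the outlines by eye. Export droplet count, median diameter and total area per cell. Total area is the most dependable when droplets touch. Plot paired donor summaries, since your n is three, and expect sizeable differences between donors.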